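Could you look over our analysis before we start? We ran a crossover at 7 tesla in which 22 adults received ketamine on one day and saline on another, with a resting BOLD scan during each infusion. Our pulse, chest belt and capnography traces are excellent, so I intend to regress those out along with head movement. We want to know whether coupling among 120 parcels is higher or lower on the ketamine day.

Add spatial independent component analysis (ICA), because your answer may depend on it. Ketamine changes circulation, breathing and movement, leaving patterned artefacts that even excellent traces miss. Regression alone can show mainly stronger coupling where ICA cleaning shows mainly weaker coupling.

1. Decompose every scan, label noise with FIX, and review the labels from both days.
2. Fit one model containing the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. The traces cover global noise that ICA misses. High-pass data and regressors alike at 0.01 Hz.
3. Also fit physiology-only, tissue-only (white matter and cerebrospinal fluid) and ICA-only models, each retaining motion.
4. Randomise each ICA and physiological regressor's Fourier phases until |r| with its original is below 0.1. Add these to the tissue model. If that mimics ICA, suspect signal loss from regressor count.
5. For each model, test atanh(r_ketamine) − atanh(r_saline) with false discovery rate correction, and tabulate directions and overlap.

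Lead with the combined model, but show them all, since ICA can discard neural signal. Call only the shared changes robust.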